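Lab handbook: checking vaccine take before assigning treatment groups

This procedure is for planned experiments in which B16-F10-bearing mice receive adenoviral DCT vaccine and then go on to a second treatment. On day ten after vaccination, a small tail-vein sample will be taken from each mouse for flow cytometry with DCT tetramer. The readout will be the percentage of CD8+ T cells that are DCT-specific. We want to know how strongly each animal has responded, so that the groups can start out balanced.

The cells being counted come from blood, and that settles the choice of assay. In dissociated tumors from this same model, tetramer detects fewer DCT-specific cells than intracellular IFN-γ staining, so tumor work calls for both counts. Blood shows no such shortfall. Use the ordinary tetramer stain.

1. Collect each sample into anticoagulant and label it with the animal's identifier. Clots trap cells, and every result must be traceable to a mouse for allocation.

2. Include blood from an unvaccinated mouse. It shows how much tetramer binding occurs without a vaccine response and helps you place the gate.

3. Lyse the red cells and wash, treating all tubes alike. This clears the sample for acquisition without introducing handling differences between animals.

4. Stain with titrated DCT tetramer, antibodies to CD3 and CD8, and a viability dye. Keep the time and temperature constant, because both affect tetramer binding. There is no need to reserve cells for peptide stimulation, since a second assay is unnecessary for this count.

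5. Gate on live, single CD3+ CD8+ lymphocytes. Dead cells bind reagents nonspecifically, and doublets can be mistaken for positive events.

6. Set the tetramer gate against the unvaccinated control and apply it to every sample. Acquire as many CD8+ events as the bleed allows, because small percentages are imprecise when they rest on few cells.

7. Calculate 100 × tetramer-positive CD8+ events ÷ all CD8+ events. Record this as the circulating DCT-specific frequency, which is the quantity needed to compare vaccine take.

8. Rank the mice by that frequency and divide the ranking into blocks, each containing as many mice as there are groups. Blocking spreads strong and weak responders evenly, so assign the mice within each block at random and begin treatment.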